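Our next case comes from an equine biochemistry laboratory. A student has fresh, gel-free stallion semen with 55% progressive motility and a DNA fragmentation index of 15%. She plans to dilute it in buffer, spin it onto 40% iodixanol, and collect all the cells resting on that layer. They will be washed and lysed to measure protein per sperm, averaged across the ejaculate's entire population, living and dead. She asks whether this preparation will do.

Recall when a 40% layer causes trouble. Dead and DNA-fragmented stallion sperm float on it just as intact ones do, so anyone who treats that band as selected, healthy sperm is mistaken. For selection, you load the semen at 30% iodixanol between 40% and 20% layers and take the upper interface.

Now look at what she is measuring. Her average covers the entire population, living and dead. No class of sperm is a contaminant, and removing the damaged cells would bias her answer. A cushion that stops nearly everything is what she needs, and she should go ahead.

First, she mixes two parts of 60% iodixanol with one part of isotonic buffer to make 40%. Second, she dilutes well-mixed semen 1:1 in protein-free isotonic buffer and counts it, so that she knows how many sperm she is loading. Third, she puts 2 ml of the cushion in a 15 ml tube and gently layers a measured volume of the suspension on top. Fourth, she centrifuges at 1,000 × g for 20 minutes at room temperature.

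Fifth, she draws off the upper fluid and collects the whole band. Only a few percent of sperm should pass through the cushion, and she can add back any small pellet. Sixth, she calculates recovery as collected volume times concentration, divided by the number loaded. If that is low, she looks for cells in the upper fluid and spins it again.

Finally, she washes the cells in buffer to remove residual seminal plasma and iodixanol, counts them once more, and lyses a known number. Total protein divided by that number gives her the average she wants.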